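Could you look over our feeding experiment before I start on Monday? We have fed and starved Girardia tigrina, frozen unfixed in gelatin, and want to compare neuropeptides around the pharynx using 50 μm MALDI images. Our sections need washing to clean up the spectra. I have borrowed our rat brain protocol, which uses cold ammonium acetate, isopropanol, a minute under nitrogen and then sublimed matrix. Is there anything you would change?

I would change the nitrogen step. Evaporation can split washed planarian tissue and disrupt the anatomy at your resolution, even in a desiccator. Use supercritical CO₂, which leaves without a meniscus pulling on the section.

Above all, keep the sample wet with isopropanol until it is submerged in the critical point dryer. Flush out the alcohol with liquid CO₂, spend 4 min above 31 °C and 1200 psi, then depressurize gradually with the chamber warm. Expect fewer cracks and localized peptide signals. Recovery is unquantified, so check intensity against a nitrogen-dried neighboring section.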